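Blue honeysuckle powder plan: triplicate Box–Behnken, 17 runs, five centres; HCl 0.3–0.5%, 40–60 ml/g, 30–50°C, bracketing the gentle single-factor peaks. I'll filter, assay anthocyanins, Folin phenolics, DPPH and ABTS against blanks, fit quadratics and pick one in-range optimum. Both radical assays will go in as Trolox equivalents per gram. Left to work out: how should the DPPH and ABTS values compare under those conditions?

Both assays measure reduction of a radical, here mainly by anthocyanins and other phenolics. ABTS reacts readily with a broad range of these, whereas the hindered DPPH radical reacts more slowly and less completely with bulky glycosides.

Three levels per factor could miss a sharp peak, but these narrow ranges bracket gentle ones and the optimum is interpolated. Quadratics should be adequate, with the five centres supporting a lack-of-fit test.

I therefore expect ABTS to give more Trolox equivalents per gram than DPPH, including at the optimum, with the exact ratio depending on solvent and reaction time. Across runs, both should broadly rise and fall with anthocyanins and Folin phenolics.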